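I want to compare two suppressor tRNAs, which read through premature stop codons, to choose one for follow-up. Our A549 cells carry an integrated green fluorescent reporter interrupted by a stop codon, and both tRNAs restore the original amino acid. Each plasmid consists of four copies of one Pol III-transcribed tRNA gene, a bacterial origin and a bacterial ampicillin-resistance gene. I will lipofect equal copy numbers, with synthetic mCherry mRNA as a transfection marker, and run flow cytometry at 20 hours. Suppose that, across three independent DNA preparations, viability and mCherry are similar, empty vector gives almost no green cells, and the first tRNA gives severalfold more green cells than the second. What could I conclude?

A severalfold gap needs a severalfold cause, so could delivery supply one? The mCherry mRNA reports uptake into the cytoplasm, whereas the plasmids must reach the nucleus, making it an imperfect marker. Still, the plasmids share a backbone, are nearly identical in size and enter the same cells at equal copy number. I see no reason for their nuclear entry to differ that much. A poor DNA preparation could do it once, but hardly three times in the same direction with similar viability and mCherry.

Is twenty hours long enough? A549 cells divide about once a day, so a good fraction will have passed through mitosis, which lets plasmid into the nucleus. Transcription, tRNA maturation and fluorescent protein accumulation take some hours more. The signal may still be rising, but both constructs face the same delay, and the green cells show that there has been time for readthrough.

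Could the green signal arise without suppression? Spontaneous readthrough and autofluorescence from lipofection would also appear with empty vector, which gives almost none. The reporter is integrated in the same cell population, so its dosage is matched. Both tRNAs also insert the original amino acid, so each completed protein should be equally bright.

Does counting green cells exaggerate the difference? It can, because a modest shift in brightness may carry many cells across a gate. That means the ratio of positive cells need not equal the ratio of readthrough rates. With comparable delivery and a common gate, though, the ranking should hold. The advantage might come from expression, processing, charging or decoding, and any of those counts when choosing the construct that works better.

You could conclude, with good confidence, that the first tRNA construct restores this reporter more effectively than the second in A549 cells at twenty hours. None of the alternatives is large enough to explain that result, so run the comparison as planned and, given that outcome, take the first tRNA forward.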